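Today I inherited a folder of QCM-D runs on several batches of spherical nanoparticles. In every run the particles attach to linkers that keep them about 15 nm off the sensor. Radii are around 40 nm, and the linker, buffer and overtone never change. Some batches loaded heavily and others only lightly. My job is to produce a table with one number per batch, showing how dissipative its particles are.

What number would stay the same if I simply loaded more of one batch? The acoustic ratio ΔD/|Δf| would not. Tethered particles interact through the liquid even when far apart, so ΔD goes roughly as coverage^0.85 while |Δf| stays linear. The ratio gains about 40% with each tenfold drop in loading, and a straight-line intercept would depend on where I happened to fit.

The quantity that should stay put is a = ΔD/|Δf|^0.85, so that belongs in my table.

Offsets bend power laws, which means my first task is to zero both channels just ahead of binding. Next I will plot them on logarithmic axes, from clearly above noise up to saturation, binning to thin out the plateau. I expect slopes near 0.85. I must then use a single exponent β for every batch, keeping 0.85 unless they all support another, and exponentiate the mean of ln ΔD − β ln |Δf|.

Finally, I will recalculate over a range common to all batches and put the units, range and exponent in the caption. Should the slopes disagree, the table will list ΔD at matched |Δf|.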